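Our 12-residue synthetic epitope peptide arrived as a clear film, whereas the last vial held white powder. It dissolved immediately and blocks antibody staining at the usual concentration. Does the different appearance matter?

No, the appearance almost certainly doesn't matter. Your peptide dissolved readily and blocks staining at the usual concentration, which is the test that counts.

Short peptides can dry as a fluffy powder or a clear, glassy film depending on the solvent, concentration, counterion and how the freeze-drying went. A powder can also collapse into a film after picking up a little moisture. Small quantities are often barely visible, and none of this implies a change in sequence or purity.

Go ahead and use it as before. Make sure the solvent has rinsed the whole inside of the vial, since a film can extend up the wall, then spin briefly and freeze single-use aliquots at −20 °C or below. Let any unopened vials reach room temperature before uncapping so that they don't collect condensation. If you have dry material left, dissolve the whole vial using the supplier's stated amount, because films are awkward to weigh accurately.

Exact peptide content would only matter if you later wanted a quantitative comparison between lots, such as an IC50. In that case, ask for the net peptide content, since water and counterions contribute to the dry weight. For routine blocking, where the peptide is in large excess, just record the new lot number and carry on.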